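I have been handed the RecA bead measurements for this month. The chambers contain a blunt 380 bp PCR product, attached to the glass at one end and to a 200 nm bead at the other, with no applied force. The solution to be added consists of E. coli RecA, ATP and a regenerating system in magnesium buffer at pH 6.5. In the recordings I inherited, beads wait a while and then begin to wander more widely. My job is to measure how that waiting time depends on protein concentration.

A short blunt duplex in a RecA bead assay makes me check which reaction is being watched. If a filament on a separate strand had to invade this anchored DNA, I would expect poor exchange at pH 6.5 and almost none at pH 7.5. I would then want 35–40 complementary single-stranded nucleotides at both ends of the anchored strand.

But the added solution contains no DNA, so nothing is invading. The beads are already tethered, and their motion grows because RecA assembles on the duplex, lengthening and stiffening it. The existing construct suits that measurement, and pH 6.5 favors nucleation. Tails would give RecA an easier place to load and change the very delay I am measuring. I will keep the DNA and proceed normally.

1. I will record a baseline for each bead and reject stuck beads or those with lopsided motion suggesting multiple tethers.
2. I will add each RecA concentration to fresh chambers, holding temperature, pH and ATP constant. I will mark its arrival as time zero and omit frames disturbed by flow.
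3. After correcting for drift, I will calculate the spread of bead positions in a sliding window.
4. I will define onset as a sustained rise above baseline noise, using one rule throughout. Buffer-only chambers will show how often that rule gives false events.
5. I will retain tethers that never extend, or that detach first, as censored observations. Dropping them would bias the waiting times.
6. I will plot the fraction still waiting against time. If it decays exponentially, the apparent nucleation rate is the number of onsets divided by the total waiting time across all tethers.

Finally, I will plot that rate against RecA concentration, with uncertainty from independent chambers. I will call it apparent because a filament must grow somewhat before I can detect it.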